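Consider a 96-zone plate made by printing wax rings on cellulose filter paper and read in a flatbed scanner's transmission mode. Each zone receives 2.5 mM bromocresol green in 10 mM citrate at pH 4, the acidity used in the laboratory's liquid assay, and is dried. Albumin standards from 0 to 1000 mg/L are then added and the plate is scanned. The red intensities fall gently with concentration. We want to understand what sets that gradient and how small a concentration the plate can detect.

The stated pH belongs to the stock solution, and nobody has measured it in the rewetted zone. With only four citrate molecules per dye molecule, the two could differ.

Let a = 10^(pH − pKa) be the ratio of free blue dye to yellow dye, using local values in the zone. Suppose protein at free concentration P binds the blue form with affinity K. Yellow, free blue and bound blue dye then stand in the ratio 1 : a : aKP, so the blue fraction is

f = a(1 + KP)/(1 + a + aKP).

The blank is a/(1 + a), and differentiating at P = 0 gives an initial slope of Ka/(1 + a)². Blue dye absorbs red light, so the scanner's signal falls as f rises.

Making a very small gives a pure yellow blank, but it also drives the slope towards zero. Making it very large leaves no yellow dye to convert. Because local pH, pKa and K are unknown, solution values cannot locate the optimum. On filter paper, expect it roughly one unit above the liquid recipe, with a two- to threefold gain. The model illustrates the trade-off, but the cause of that shift is unsettled and the evidence is limited, so measure it as follows.

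1. Prepare zones at pH 4, 5 and 6 with the same dye and 10 mM citrate, expecting pH 5 to suit best.
2. Run triplicate standards in one session and scan at 15 minutes.
3. Fit R = b + mC, where R is red intensity and C is concentration, over each linear region. The detection limit is 3.3 × SD(b)/|m|.
4. Select on slope, range and detection limit. A steeper line at pH 6 may cover only middling concentrations.
5. Vary citrate strength, rechecking pH after large changes. Expect some flattening by 50 mM and curvature near 100 mM.
6. Compare standards in saline and sample matrix, and confirm with spikes, because a sample's own buffer can raise a and mimic protein.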